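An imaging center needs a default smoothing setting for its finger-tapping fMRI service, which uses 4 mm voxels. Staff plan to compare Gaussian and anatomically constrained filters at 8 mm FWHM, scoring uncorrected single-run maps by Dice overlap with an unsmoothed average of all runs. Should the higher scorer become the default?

Check first whether either filter helps. Under these conditions the constrained filter wins, but both score below no smoothing. Add an unsmoothed option and several widths, and rebuild the reference without the scored run, since the present one may favor light smoothing.

The constrained filter also averages fewer voxels, which is perhaps part of why it wins. Smooth white noise on a subject's grid, narrow the Gaussian until gray-matter variances match, and rescore.

Make constrained smoothing the default only if it beats both alternatives. Otherwise, take the better of the narrower Gaussian and none.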